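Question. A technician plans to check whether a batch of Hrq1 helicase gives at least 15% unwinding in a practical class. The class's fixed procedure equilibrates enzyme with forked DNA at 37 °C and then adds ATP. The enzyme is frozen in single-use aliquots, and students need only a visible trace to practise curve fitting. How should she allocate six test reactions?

Model answer. Repeated freezing and thawing is no concern, because each aliquot is used once.

The procedure gives one substrate a head start with the enzyme, and yields can depend on such choices. With Hrq1, incubating with DNA first can give about half the plateau obtained with ATP first, though nobody knows why. That would mislead anyone estimating what the enzyme is capable of.

The technician, however, is asking whether this exact procedure gives enough signal. Any shortfall will affect her test and the class alike, and a higher yield by another route could not change her verdict. She should follow the class procedure throughout, testing three separate aliquots, each with a no-ATP control, and accept the batch if the corrected plateaus consistently reach 15%.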